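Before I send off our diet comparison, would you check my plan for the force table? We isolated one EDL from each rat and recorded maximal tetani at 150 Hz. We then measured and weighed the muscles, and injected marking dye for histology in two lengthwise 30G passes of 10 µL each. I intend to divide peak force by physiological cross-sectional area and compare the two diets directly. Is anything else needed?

Go ahead as planned. Lengthwise needle passes matter when they come shortly before force testing, where two can lower an EDL's maximum by around 30%. Your dye went in after both recording and weighing, so it affected neither force nor calculated area.

Calculate area as mass divided by the product of fiber length and muscle density, and divide peak active force by that area. Compare the diets with each rat as one observation, reporting the difference and its confidence interval. Ordinary uninjected reference values apply, with no adjustment for the needle.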